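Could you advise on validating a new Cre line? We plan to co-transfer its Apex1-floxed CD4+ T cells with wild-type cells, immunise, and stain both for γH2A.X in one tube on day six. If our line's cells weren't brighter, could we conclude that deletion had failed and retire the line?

Uneven staining would be most people's worry, but a single tube settles that. The harder problem is that your manipulation may disable the alarm you're listening for, so success would resemble failure. Oxidants can similarly mask a bacterial promoter's induction, probably by damaging the enzyme used to report it.

Here, losing Apex1 plausibly removes incisions and replication that trigger γH2A.X, so you could retire a perfectly good line.

Dividing wild-type T cells already stain intensely, and true knockouts can fall below them while abasic sites and apoptosis rise. Some labs find otherwise, so confirm it in your hands. Predict wild type on top, and count the stain as replication and repair signalling only. Verify deletion by genomic PCR and Apex1 protein. Then measure abasic sites with an aldehyde-reactive probe in cells sorted on days four to five, and check annexin V alongside.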